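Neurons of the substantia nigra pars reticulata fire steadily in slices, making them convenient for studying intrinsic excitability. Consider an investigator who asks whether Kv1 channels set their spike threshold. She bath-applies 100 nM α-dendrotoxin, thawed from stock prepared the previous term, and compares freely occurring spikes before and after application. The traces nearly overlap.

Overlapping traces become informative only once the blocker is known to work. Dissolved dendrotoxin may lose activity within weeks despite recommended preparation and freezing, and neither single-use tubes nor a larger sample removes this risk. A null obtained with stock more than about four weeks old therefore requires a positive control or repetition with fresh material. That interval derives from one laboratory's retrospective observation, and some older stock may be sound. To find out, deliver the same batch through the same apparatus to large deep cerebellar nuclear neurons. Threshold should fall by roughly 1.5 to 4 mV, and spontaneous rate should rise by about 15 to 20 percent.

Such modest shifts are easily obscured, because any accompanying depolarization inactivates sodium channels and pushes threshold upward. With fast synapses blocked, the investigator should first measure the undisturbed rate, then apply constant current to recover the pretreatment interspike voltage. Threshold is read at 10 V/s from at least 50 spikes, aligned at their peaks and averaged. Claiming a minor somatic role requires both proven toxin and confidence limits that exclude meaningful effects.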